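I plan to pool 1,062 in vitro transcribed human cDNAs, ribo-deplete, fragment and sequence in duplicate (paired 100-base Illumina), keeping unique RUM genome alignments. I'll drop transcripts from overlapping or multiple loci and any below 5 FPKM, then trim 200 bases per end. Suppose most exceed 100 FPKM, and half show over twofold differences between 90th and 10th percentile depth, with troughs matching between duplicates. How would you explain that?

My first thought is sequence-dependent bias in library preparation. Each template has a known, fixed sequence, so its trimmed interior should be covered almost evenly.

Could it just be sampling? Assuming 20 million read pairs, 100 FPKM gives roughly 400-fold depth. Counting noise is then about 5%, making the 90th to 10th percentile ratio around 1.15, and random troughs wouldn't match between duplicates anyway.

Alignment artefacts would match, though, so I'd think harder about those. Keeping only unique reads can leave holes over repeats or sequence shared with paralogues. But you've dropped overlapping and multi-locus transcripts, and paired 100-base reads bridge most short ambiguous stretches. To explain your result, mapping would have to lose around half the reads over at least a tenth of the length of hundreds of retained transcripts. That's plausible for a few, but hardly for half the set.

So I'd attribute it to reproducible technical bias from making the library, with random priming, fragmentation, GC-dependent PCR and off-target capture during ribo-depletion as the likely contributors.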